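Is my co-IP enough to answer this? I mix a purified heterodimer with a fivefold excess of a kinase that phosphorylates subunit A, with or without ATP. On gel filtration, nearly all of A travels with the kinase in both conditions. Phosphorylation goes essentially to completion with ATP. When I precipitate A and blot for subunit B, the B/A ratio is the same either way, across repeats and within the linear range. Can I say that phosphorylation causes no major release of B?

Yes. A subunit pulldown can mislead when the kinase occupies only a sliver of the complexes, because the untouched majority swamps any change in that sliver. That is when you would precipitate the kinase and compare the subunits it carries.

Your gel filtration shows that almost every complex has kinase on it. The expected drop is the fraction bound multiplied by the proportion losing B, so release from half would roughly halve your ratio. Keep A as bait, and report B/A with its variation between repeats as evidence against substantial dissociation under these conditions.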